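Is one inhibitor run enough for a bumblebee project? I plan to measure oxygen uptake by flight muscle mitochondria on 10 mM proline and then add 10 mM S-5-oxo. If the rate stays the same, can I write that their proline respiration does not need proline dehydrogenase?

No, you would first have to show that the compound nearly abolishes the enzyme's activity under those conditions. In isolated mouse mitochondria on 5 mM proline, your dose inhibits liver respiration but not detectably kidney respiration, although both use the enzyme. For bees, a similar miss is a risk to check.

Try tetrahydro-2-furoic acid (THFA) first, titrating to 10 mM with vehicle and separate succinate-only controls. It works in both mouse tissues, but needs verifying in yours. If uptake doesn't budge, assay the enzyme with and without inhibitor before writing that sentence.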